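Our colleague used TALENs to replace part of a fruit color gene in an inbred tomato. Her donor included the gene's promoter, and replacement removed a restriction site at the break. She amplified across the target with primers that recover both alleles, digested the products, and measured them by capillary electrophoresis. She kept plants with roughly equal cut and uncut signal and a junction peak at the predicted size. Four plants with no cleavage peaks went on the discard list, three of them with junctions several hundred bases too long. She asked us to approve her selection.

Move every uncleaved plant that has a junction peak to the top of the list, whatever the size of that peak. Loss of both sites probably means that the TALENs cut strongly and early, which is when a replacement has a good chance of reaching the seed. The extra length could be donor inserted into donor, but it could equally come from a targeted event repaired by end joining on that side and homologous recombination on the other.

Her preferred plants resemble heterozygotes, yet many such plants transmit no replacement. A donor containing the target's promoter can recombine into a convincing junction and integrate elsewhere, while mutations in part of the leaf supply the uncut signal. Ectopic targeting can look the same. Precise capillary sizing and template-switching controls cannot reveal where a real junction sits.

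We recommend this revised procedure.

1. Search the entire transferred DNA for primer binding sites, including the marker and TALEN cassettes.
2. Confirm complete digestion of the inbred parent. Divide cleaved peak area by total peak area, and group plants near 0, 50, 75 or 100%.
3. Advance the junction-positive zero group first. Give spare places to the 50% group, and leave the rest until last.
4. Self each plant and test about twelve seedlings, or more for suspected chimeras. The chance of at least one homozygote from a nonchimeric heterozygote is 1 − 0.75^n, about 97% here.
5. Find seedlings that are negative in a PCR specific to the original allele but positive for the junction. Verify by sequencing that their spanning product is entirely donor-derived. Independent segregation places a junction elsewhere.
6. Inspect both ends with DNA blots and long-range PCR, even when the screened junction is perfect.

Support for this ordering is slim, and some resistant plants will carry only end-joining mutations. Recording transmission by digest class will show her how well it works in tomato.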